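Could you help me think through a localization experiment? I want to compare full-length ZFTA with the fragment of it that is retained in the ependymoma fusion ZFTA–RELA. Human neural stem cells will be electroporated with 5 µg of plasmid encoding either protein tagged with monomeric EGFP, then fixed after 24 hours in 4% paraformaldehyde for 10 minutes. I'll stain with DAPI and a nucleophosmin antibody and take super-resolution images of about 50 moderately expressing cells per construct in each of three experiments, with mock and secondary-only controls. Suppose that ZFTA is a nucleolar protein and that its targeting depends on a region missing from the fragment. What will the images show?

EGFP adds about 27 kDa to each protein, so it is natural to ask whether the tag could set the location. Monomeric EGFP has no nucleolar targeting signal and little tendency to cluster, and on its own it spreads through the cytoplasm and nucleoplasm without concentrating in nucleoli. Both constructs also carry the same tag, and you are selecting moderate expressers. It is therefore very unlikely to create a nucleolar pattern for only one of them.

Given your premise, full-length ZFTA should concentrate in a few rounded nuclear bodies that stain weakly with DAPI and are marked by nucleophosmin. At super-resolution, the green signal may overlap nucleophosmin or lie within its rim. The fragment should lack that enrichment, appearing mainly in the nucleoplasm, with some cytoplasmic signal if its nuclear import or retention is weaker. Mock cells should show only background green fluorescence.

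The ratio of nucleolar to nucleoplasmic EGFP should be well above one for full-length ZFTA and around or below one for the fragment in all three experiments.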